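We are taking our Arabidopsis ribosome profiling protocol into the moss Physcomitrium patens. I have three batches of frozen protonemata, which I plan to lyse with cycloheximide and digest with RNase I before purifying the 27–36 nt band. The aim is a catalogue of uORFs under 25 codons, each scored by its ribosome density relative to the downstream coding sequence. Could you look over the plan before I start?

Widen the band to about 20–38 nt. Even with cycloheximide, ribosomes with vacant A-sites leave footprints of roughly 21–25 nt. These are usually a minority but can approach half, and they can concentrate near start codons. Discarding them probably lowers your uORF scores, though perhaps only slightly.

Confirm that the short reads are periodic, then calculate each uORF-to-main-ORF density ratio from short, long and combined reads. The gap between the long and combined ratios estimates your bias. Check this in moss, because labs' results are mixed, and enrichment at stops and in leaders rests on one lab's evidence.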